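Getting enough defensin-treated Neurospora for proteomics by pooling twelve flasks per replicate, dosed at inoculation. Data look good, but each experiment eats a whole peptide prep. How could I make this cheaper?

Try adding the defensin after the mycelium has grown. Dosing at inoculation inhibits germination, so you are probably spending most of your peptide on flasks that make very little biomass. It also means comparing cultures at different developmental stages.

Grow about 10^6 conidia per mL in Vogel's or your usual medium for 14 to 16 hours, collect the mycelium gently, and divide it into 10 to 20 mL portions of warm medium. Let it recover for an hour, then add defensin or buffer for one to two hours. Established hyphae often need a higher concentration, so first test 1, 3 and 10 times your current dose in small volumes, checking growth and propidium iodide uptake. Aim for slowed growth with little killing, and use low-salt medium if your defensin is cation sensitive.

Ask your facility how much protein they really need, too. With SP3 or S-Trap preparation, 20 to 50 micrograms is plenty, and 50 to 100 mg of wet mycelium should comfortably supply that. Phosphoproteomics needs more.

A short pulse measures the acute response, so it won't be interchangeable with your existing data. If you need continuous exposure from germination, keep your design and scale down to one or two flasks per replicate, bead beating directly in a little SDS buffer. A lower dose may also give more mycelium for less peptide, since some antifungal proteins inhibit shaken cultures far below their plate MIC. Try twofold steps down in your usual flasks, and take the lowest dose that still reproducibly reduces biomass.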